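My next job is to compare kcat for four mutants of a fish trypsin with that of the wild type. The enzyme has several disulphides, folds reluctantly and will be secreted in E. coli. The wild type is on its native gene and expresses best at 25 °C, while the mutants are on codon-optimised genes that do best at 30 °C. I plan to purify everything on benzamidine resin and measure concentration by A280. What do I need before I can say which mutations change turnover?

A kcat based on total protein depends on how much of that protein is active, and binding a resin doesn't guarantee full activity after elution. For bovine enterokinase light chain secreted in E. coli, apparent kcat can differ severalfold with codon usage or expression temperature, though reproducibility between preparations isn't established. My trypsin could share that risk. I'll put all five proteins in one coding background and produce them identically at one temperature. Since matching alone proves no mutation's effect, I'll confirm important differences with independent preparations, kcat/Km and, if possible, titrated active sites.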